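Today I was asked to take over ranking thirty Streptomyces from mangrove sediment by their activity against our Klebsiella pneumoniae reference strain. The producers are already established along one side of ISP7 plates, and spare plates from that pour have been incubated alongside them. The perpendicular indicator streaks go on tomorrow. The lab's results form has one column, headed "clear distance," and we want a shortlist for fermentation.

Above all, I must score each streak over its full length against a producer-free control. With this pairing on ISP7, growth can persist at the producer's edge while a more distant section is wiped out. Our single column would give that isolate the same zero as one that does nothing.

So the form needs a row for each section, holding its grade (normal, impaired or absent) and its two boundaries, measured from the producer. Subtracting the near boundary from the far one gives the length. I'll add up absent and impaired lengths separately, and flag any streak that looks healthier close in.

That reading depends on uniform inoculation tomorrow. I'll use a swab and a 0.5 McFarland suspension, because a small loop leaves a fading tail. The spare plates become replicate controls, which must grow evenly and will show how much thinning is ordinary.

Flagged isolates stay on the shortlist pending a repeat with new inoculum, swabbed in the opposite direction. I won't rank them as especially strong, since the pattern's cause is untested and it doesn't establish potency.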